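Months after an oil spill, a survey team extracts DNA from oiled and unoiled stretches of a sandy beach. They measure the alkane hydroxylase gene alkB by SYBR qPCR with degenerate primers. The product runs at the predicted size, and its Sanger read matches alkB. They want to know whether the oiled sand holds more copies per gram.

Begin with what fluoresces. Degenerate primers tolerate many sequences, sand offers thousands of genomes, and SYBR reports everything copied. Roughly, apparent copies A = T + U, where T comes from alkB and U from unrelated templates.

A gel cannot show that U is small, because it sorts only by length. Neither can Sanger sequencing, in which many rare products disappear beneath the commonest. Thus A may be inflated, although missed variants and extraction losses keep it from being an upper bound.

Since T = A × (T/A), we need the target's share, which requires reading molecules individually. Deep-sequence high, low and unoiled products using the same primer mixture with adapters. Cluster merged, filtered reads at 97%, and identify clusters through a general database and a reference tree. Then f = alkB reads / all filtered reads, calculated with and without unresolved reads as alkB.

Reamplification distorts proportions, so A × f is only a sensitivity check. Unoiled sand also yields signal, so enrichment requires exceeding its adjusted value. If that fails, or f is low, redesign the primers around confirmed local sequences.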